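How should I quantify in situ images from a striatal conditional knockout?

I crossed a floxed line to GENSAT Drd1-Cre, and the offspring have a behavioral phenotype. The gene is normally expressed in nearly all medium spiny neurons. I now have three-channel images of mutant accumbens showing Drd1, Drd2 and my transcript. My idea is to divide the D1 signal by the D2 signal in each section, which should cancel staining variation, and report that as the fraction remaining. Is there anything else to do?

Best answer: You need a different denominator. With that driver, most D2 neurons in the accumbens shell can lose the transcript too. You might expect half of all neurons to stay positive and find only about a quarter, much of it background. The small adult overlap between Drd1 and Drd2 is no protection, because a cell that recombined at any age stays recombined.

1. Stain a new batch containing your mutants, Cre-negative littermates and, if you can get them, germline nulls. Keep both cell markers. Normal for a mutant D2 cell is defined by D2 cells in the littermates.

2. Get the exact boundaries of your probe. One sold as covering a short deletion may run into exons that remain. RT-PCR across the deletion will show whether a truncated message survives for it to bind.

3. Pick brightness and dot-count cutoffs using the littermates and nulls, then score coded images. If a single dot counts, roughly a fifth of cells can look positive in an animal with no intact gene.

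4. Using positive fractions, work out (mutant − null) / (Cre-negative − null), once for D1 and once for D2. A selective knockout gives about 0 and about 1, respectively. Without a null you can still detect D2 loss, but you cannot say how much leftover signal is real.

5. If both values are low, don't assign the behavior to D1 cells alone. Normal behavior in a validated D2 knockout would argue that D2 loss is insufficient, although the phenotype might still require loss in both. To test that, delete the gene only in adult D1 cells and validate those animals in the same way.

The evidence here is narrow, covering mRNA from one gene in one region. Developmental recombination is a hypothesis, and indirect downregulation is also possible. Your cross may be selective, and step 4 will tell you.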